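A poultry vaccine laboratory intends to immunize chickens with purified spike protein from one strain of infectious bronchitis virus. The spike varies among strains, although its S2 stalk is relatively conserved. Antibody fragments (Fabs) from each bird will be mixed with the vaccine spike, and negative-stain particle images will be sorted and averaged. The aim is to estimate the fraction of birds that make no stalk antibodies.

The usual estimate divides birds with bare stalks by all birds, which equates unseen antibodies with absent ones. To appear in an average, a Fab must bind the chosen spike, survive preparation, and occupy enough particles. The observed sites, M, are thus a subset of the targeted sites, T. A related spike gives another subset, R, so M ⊆ (M ∪ R) ⊆ T.

In rabbits immunized with the HIV-1 trimer AMC011, the related AMC009 trimer enlarges that union in a sizable minority of animals. Whether chickens would show such a gain is an open question, but any missed stalk response would inflate the estimate.

A repeat preparation could also enlarge the union, so the test needs two arms. Choose a stable spike with the stalk conserved, starting near 85% amino acid similarity. Image every stalk-negative serum on it and again on the vaccine spike, matching Fab amounts and particle numbers.

Gains from the relative alone mean using both spikes for all birds. Gains from the repeat mean trying replicates or more particles first. With no gains, keep the vaccine spike. Report the remaining fraction as "stalk antibodies not detected with these probes."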